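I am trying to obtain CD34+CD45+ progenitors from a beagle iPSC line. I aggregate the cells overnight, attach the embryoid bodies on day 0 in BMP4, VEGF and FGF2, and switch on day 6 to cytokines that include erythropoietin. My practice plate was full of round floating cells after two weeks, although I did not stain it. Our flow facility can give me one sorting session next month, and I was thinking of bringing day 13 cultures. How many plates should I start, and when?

Arrange for your main plates to be at day 7. In this system, CD34+CD45+ cells emerge around days 6–7, just as the cytokines go in, and can disappear by day 9. By day 13, the plentiful floating cells are likely to be largely erythroid.

1. Plate three batches eight, seven and six days before the session, aggregating each a day earlier. You will then have days 8, 7 and 6 available together.
2. If you can use an analyser beforehand, stain a pilot daily on days 5–9, testing floating and adherent cells separately. The timing rests on one protocol and apparently one line, so yours may differ.
3. Multiply viable cells per well by the double-positive fraction. Divide your target number by this yield to estimate wells, allowing extra for sorting losses.
4. Keep the floating cells at the day 6 feed. As a precaution, pool them with the gently dissociated adherent layer at harvest, unless the pilot argues otherwise.
5. Sort live, single, double-positive cells and score methylcellulose colonies after 14 days. Describe the cells as primitive-like progenitors.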